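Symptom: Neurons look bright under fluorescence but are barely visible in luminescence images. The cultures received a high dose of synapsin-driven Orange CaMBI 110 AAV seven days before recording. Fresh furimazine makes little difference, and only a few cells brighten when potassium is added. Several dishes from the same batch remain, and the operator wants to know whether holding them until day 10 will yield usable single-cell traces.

Likely cause: The sensor has aggregated. When overexpressed, Orange CaMBI 110 forms puncta, and cells containing them keep their fluorescence while losing most of their bioluminescence and their response to stimulation. Longer incubation is likely to make this worse.

Confirmation: Examine a remaining dish by fluorescence at high magnification. Count the cells with bright specks and those with a smooth fill. If nearly all are smooth, investigate light collection and cell health instead.

Remedy: If specks are widespread, transduce fresh cultures and schedule recording four days later. Do not count on day 5, when aggregation may already be extensive. Obtain backups by transducing further dishes on later dates. Start daily inspections on day 3, and proceed when fluorescence is diffuse and a sister dish brightens with about 30 mM potassium. Reject punctate cells by appearance before viewing their traces, because they drag the average response down, and state what fraction you rejected.

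Caution: The timing is only loosely established. Less virus is worth trying and may move the window later, so follow your own counts.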